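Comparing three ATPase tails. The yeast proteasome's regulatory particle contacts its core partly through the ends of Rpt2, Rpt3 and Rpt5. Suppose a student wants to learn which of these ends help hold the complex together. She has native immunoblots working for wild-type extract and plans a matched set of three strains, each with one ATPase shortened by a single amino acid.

Equal truncations need not disable these tails equally. Losing one residue displaces the terminal carboxylate, and for Rpt3 or Rpt5 that lets the chaperone Nas6 dissociate the proteasome. The corresponding Rpt2 mutant shows no detectable dissociation. The student's panel would therefore invite her to dismiss a tail that does contribute.

She should instead remove the complete three-residue HbYX motif in each strain. All three mutants are viable and retain enough 26S for analysis. Rpt2 then responds, although less strongly than the others. The conserved tyrosine may preserve pocket contacts after a shorter deletion, but this idea is untested.

To run the comparison, she prepares extracts with 1 mM ATP and 5 mM magnesium chloride, avoiding ATPγS, which masks the response. She adds 0, 0.1 and 1 µM Nas6 and immunoblots native gels for both particles. A weakened interface appears as fewer doubly capped proteasomes and more free regulatory particle than in untreated extract, while wild type holds steady. Because the Rpt2 evidence is largely qualitative, she should also check growth at high temperature with Nas6 overexpressed.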